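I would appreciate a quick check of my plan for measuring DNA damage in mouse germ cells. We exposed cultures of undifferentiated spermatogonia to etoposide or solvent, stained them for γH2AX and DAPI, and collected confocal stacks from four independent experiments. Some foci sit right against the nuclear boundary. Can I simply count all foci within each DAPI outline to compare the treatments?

Yes, you can. Boundary signal is a concern in spermatids, whose acrosomes may cross-react with anti-γH2AX without no-primary or sex-body controls revealing it. That remains unconfirmed, and labs' observations differ. With spermatids, you would check an acrosome co-stain, mask only where signals overlap, and allow for genuine γH2AX during elongation.

Undifferentiated spermatogonia have no acrosomes, so use the full DAPI outline. Apply one threshold to both treatments, count blind through the stacks with the edge foci included, and compare the means from your four experiments.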